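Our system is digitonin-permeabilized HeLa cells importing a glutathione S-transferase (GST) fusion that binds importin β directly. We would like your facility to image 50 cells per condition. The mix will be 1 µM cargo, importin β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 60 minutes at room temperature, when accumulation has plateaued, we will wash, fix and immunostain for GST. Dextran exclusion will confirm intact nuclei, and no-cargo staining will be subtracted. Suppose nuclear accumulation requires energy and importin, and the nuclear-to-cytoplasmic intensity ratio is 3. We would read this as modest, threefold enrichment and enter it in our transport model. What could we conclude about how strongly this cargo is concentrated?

Several possible objections are already covered. Dextran exclusion addresses leaky nuclei, dependence on energy and importin supports active import, and the plateau means that the value is not merely an early time point. Fifty cells should adequately describe each preparation, and the no-cargo subtraction removes nonspecific antibody signal.

The harder question is what the two intensities represent. A transport model needs the nuclear concentration relative to the concentration available outside. After digitonin treatment, the cytoplasmic space is continuous with the import mix, so that outside concentration is about 1 µM. Washing removes this pool before it is measured. The remaining cytoplasmic signal comes from cargo stuck to membranes or cytoskeleton, or incompletely washed away, and no-cargo subtraction cannot restore the missing reference.

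The ratio therefore compares retained nuclear cargo with cytoplasmic residue. If that residue were equivalent to 0.1 µM, a ratio of 3 would mean 0.3 µM in the nucleus, below the bath concentration. If cytoplasmic binding retained 5 µM, the same ratio would mean fifteenfold enrichment. Nuclear loss during washing and unequal antibody access add further uncertainty, so 3 is not even a safe lower bound.

The proposed result would demonstrate energy- and importin-dependent accumulation, but it would leave its strength undetermined. Imaging more fixed cells would not help, because the measurement needs the external pool to be present.

I would keep the value of 3 out of the model and instead image fluorescently labelled cargo by confocal microscopy at the plateau, in unwashed, unfixed cells, dividing nucleoplasmic intensity by that of the surrounding medium. Two precautions matter. Both background-corrected signals should lie within the detector's linear range, since they may differ greatly. If the model describes free cargo, photobleaching should also be used to check for a bound nuclear fraction. The nucleus-to-medium ratio is then the appropriate basis for the model.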